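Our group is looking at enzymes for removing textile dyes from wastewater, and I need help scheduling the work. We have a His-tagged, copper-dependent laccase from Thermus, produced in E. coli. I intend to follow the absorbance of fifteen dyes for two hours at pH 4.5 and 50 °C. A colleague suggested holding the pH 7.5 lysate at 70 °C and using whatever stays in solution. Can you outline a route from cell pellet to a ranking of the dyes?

The main risk is the move to pH 4.5. Protein that withstands heating near neutrality may still fall out of solution in acid. Dyes could then seem resistant, or stick to the precipitate and seem degraded. Evidence for the solubility problem is slim and does not come from laccases, so begin with a split pilot.

Treat half of a small lysate as your colleague suggests. Leave the other half unheated, bind it to nickel resin and wash with neutral buffer. Elute at pH 7.4 using about 240 mM imidazole, and desalt into neutral buffer. Avoid EDTA elution, which could remove the copper your enzyme needs. Keep the stock neutral, adding acid buffer only as each reaction is put together, and verify the final pH.

Next, leave both preparations at working concentration, pH 4.5 and 50 °C for two hours. Spin them and compare the soluble and pelleted laccase by SDS-PAGE. Also confirm oxidation of a standard substrate such as ABTS.

If the heated sample passes, use the shortcut. If only the resin-purified sample passes, scale up that route for your ranking.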